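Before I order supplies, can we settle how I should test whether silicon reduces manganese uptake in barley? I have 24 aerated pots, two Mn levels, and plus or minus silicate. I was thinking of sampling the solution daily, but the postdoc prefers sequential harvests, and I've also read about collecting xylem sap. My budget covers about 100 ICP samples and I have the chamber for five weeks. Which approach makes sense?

Go with sequential harvests, because they measure accumulated Mn directly and can separate lower uptake from retention in roots. Daily solution sampling would exhaust your budget in four days and give only an upper bound on uptake. Depending on the system, anywhere from none to over half of the Mn leaving solution isn't found in the plants, even with pH controlled, possibly because it precipitates. Solution sampling suits short kinetic tests checked against tissue analysis, while xylem sap is better for a follow-up on transport.

1. Establish seedlings for ten days, then start four treatments in six randomized blocks, with four plants per pot. Reasonable levels are 2 and 50 µM Mn, with or without 1.5 mM Si.
2. Dilute and neutralize the potassium silicate before adding nutrients, and match potassium in controls with potassium sulfate. Hold pH at 5.5 to 6.0 and renew solutions twice weekly.
3. When treatments start, analyze four pooled samples of spare seedlings. Ten days later, take two whole plants per pot and pool them (24 samples).
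4. After 21 days of treatment, harvest roots and shoots separately (48 samples). That leaves 24 analyses for blanks, reference material, solutions and repeats.

At every harvest, rinse roots for ten minutes in cold 5 mM calcium chloride, then deionized water, and record root and shoot dry weights. Compare total Mn gained per gram of average root mass per day, with pots as replicates. Silicon can dilute Mn through better growth or relieve symptoms without reducing uptake, so concentration alone can mislead.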